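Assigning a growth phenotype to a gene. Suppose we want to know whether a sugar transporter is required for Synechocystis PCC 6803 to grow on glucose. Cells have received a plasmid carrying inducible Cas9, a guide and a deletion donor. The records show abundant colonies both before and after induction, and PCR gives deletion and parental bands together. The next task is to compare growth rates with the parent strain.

Growth comparisons must wait, because remaining wild-type copies can hide the phenotype. With about twenty chromosomes per cell, editing requires ample induced Cas9 as well as little leak. If restreaking on inducer leaves colonies mixed and killing stays slight, suspect weak cutting. Drive Cas9 from Ptrc with its 5′ UTR, constant region and riboswitch B. Turning expression down with PconII sacrifices editing, while riboswitch C is weak yet leaky. Few loci have been tested, so verify wild-type loss after induction with 0.25 mM theophylline. Cure on nickel using plasmid-borne PnrsB and LVA-tagged MazF, then measure growth.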